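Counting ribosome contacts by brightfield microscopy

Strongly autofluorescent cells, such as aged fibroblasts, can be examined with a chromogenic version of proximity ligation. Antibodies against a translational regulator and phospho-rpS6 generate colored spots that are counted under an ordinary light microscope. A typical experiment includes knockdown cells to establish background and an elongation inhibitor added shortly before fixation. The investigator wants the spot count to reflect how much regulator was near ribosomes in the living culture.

Choose the inhibitor treatment by dose, duration and eIF2α status. Whatever the detection chemistry, a firmer block can mean fewer spots, because regulators may leave halted ribosomes. Emetine or an hour of 200 µg/ml cycloheximide can diminish signal while increasing phospho-eIF2α, a marker of initiation arrest.

Begin with 100 µg/ml cycloheximide for 15 minutes at 37 °C, then fix immediately. Require background-subtracted counts and the blotted ratio of phosphorylated to total eIF2α to resemble vehicle values. If either differs, treat more gently or skip treatment. Check every new target, since this guidance rests on one protein.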